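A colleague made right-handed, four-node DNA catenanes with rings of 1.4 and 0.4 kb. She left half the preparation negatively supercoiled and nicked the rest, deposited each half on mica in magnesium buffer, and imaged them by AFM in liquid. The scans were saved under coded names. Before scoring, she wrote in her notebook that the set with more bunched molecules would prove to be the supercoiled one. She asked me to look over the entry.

She should first check how many supercoil crossings survive on her mica, by imaging nicked and supercoiled unlinked plasmids in the same buffer. With Mg²⁺, expect a small plasmid to lose most of them, because adsorption shifts its linking deficit from writhe into twist. Her prediction depends on plectonemes that will probably be gone.

What remains is the effect of the link. Right-handed interlinking induces positive writhe in the larger ring. When nicked, that ring readily folds into a positive loop encircled by the smaller ring, which bunches the crossings. Negative supercoiling opposes this fold. If the controls show few plectonemes, she should reverse her entry and expect more bunching in the nicked set. An open molecule may still be underwound.

She should then score every catenane as open, taut, bow-tie, clustered or unclassified before rejecting untraceable ones, since early rejection preferentially removes bunched molecules.

The evidence covers only one geometry, close to hers, and the mechanism is unconfirmed. Breaking the code after scoring will test the prediction.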